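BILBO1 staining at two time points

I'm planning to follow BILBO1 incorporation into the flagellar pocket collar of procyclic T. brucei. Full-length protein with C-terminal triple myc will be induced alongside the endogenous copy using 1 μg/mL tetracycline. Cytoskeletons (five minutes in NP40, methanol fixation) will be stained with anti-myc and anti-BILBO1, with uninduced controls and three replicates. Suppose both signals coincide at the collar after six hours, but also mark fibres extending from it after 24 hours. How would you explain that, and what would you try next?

Induction adds tagged BILBO1 to an endogenous supply that already meets the collar's needs. The new protein can remain soluble, be degraded, join the collar or assemble elsewhere. BILBO1 forms antiparallel dimers through its coiled coil, and these join into filaments through the C-terminal leucine zipper, so a growing surplus has a ready route into polymers.

The tag lies near that zipper and might disturb targeting or assembly. However, a defect large enough to misdirect the protein should be evident at six hours, when it instead reaches the collar and resists detergent. Endogenous partners could mask a subtle defect, but correct early localisation followed by outgrowth fits accumulation much better.

NP40 next removes soluble protein, leaving the assembled fraction, so the images cannot report total expression. Methanol precipitates what remains, but is unlikely to create collar-attached fibres after the soluble pool has gone, and identically treated uninduced cells check for this. At staining, anti-myc detects the induced protein, while anti-BILBO1 detects both forms. Their overlap therefore supports the fibres containing tagged BILBO1, without showing whether endogenous protein is also present.

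The likeliest explanation is that BILBO1-myc incorporates normally at first, then excess protein polymerises outwards from the collar. The next experiment is a tetracycline titration, spanning roughly 1 to 1,000 ng/mL, with samples between two and 24 hours. Anti-BILBO1 blots of whole-cell, soluble and cytoskeletal fractions would relate abundance to fibre frequency and length, and lower expression should delay or prevent fibres while preserving collar labelling. Untagged BILBO1 overexpressed to the same level should reproduce them. Growth and flagellar attachment should be followed for signs of toxicity, and normal incorporation studied at about six hours or at a dose that gives no fibres.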